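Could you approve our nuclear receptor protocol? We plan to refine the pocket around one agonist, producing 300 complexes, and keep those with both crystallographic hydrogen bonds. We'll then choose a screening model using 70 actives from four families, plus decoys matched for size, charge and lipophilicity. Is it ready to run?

Most reviewers would ask whether the decoys are too easy, but your matching addresses that. I'd look at the pass-or-fail step preceding the real test. When success doesn't require the property demanded, good but atypical candidates vanish together. Root DNA with dreadful absorbance purity ratios, for instance, can amplify well, yet gets binned untried.

Your hydrogen bonds could be such a requirement, costing you pockets that fit other families. In class A GPCRs, a complex missing a canonical contact can screen best, while faithful ones can trail the crystal. I can only suspect this for nuclear receptors, so test it. Shortlist about 25 complexes on docking and protein-quality scores, with no required contacts. Cluster them by interaction fingerprint, then benchmark the crystal and every cluster's top scorer, even where a cluster has one member. Confirm the winner on held-out actives.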